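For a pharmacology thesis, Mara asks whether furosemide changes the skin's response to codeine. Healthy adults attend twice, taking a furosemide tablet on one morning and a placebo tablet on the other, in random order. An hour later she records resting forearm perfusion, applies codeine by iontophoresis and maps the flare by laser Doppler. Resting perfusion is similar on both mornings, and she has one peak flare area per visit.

Most people would start with a paired comparison.

**When would that mislead?** It can mislead after intradermal pretreatment, whose own flare needs measuring first. Without itch or wheal, 100 µl of saline yields around 3 cm², and 1 mg of furosemide about double. Reports are mixed, so check with injection-only sites whenever you inject.

**Does that apply here?** No. Mara gave tablets, so no injection disturbed the skin.

**What should she calculate?** She should average each participant's furosemide-minus-placebo area and give a paired confidence interval.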